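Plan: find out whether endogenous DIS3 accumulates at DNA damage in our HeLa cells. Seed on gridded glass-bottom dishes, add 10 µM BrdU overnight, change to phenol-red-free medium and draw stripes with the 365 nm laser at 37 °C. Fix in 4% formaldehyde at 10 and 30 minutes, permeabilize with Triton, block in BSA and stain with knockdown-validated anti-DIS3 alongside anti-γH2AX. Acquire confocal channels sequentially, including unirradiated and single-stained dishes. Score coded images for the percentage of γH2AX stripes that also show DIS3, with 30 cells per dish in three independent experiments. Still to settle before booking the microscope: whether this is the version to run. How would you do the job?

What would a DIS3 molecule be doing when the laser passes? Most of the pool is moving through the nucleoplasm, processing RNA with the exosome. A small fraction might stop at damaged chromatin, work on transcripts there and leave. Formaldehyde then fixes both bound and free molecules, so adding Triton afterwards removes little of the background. Is that free pool a reason to expect a false negative? It sets the background, but it is also the supply from which a stripe forms, and it lies all along the laser's path. Recruitment is much harder to see when a protein is concentrated in nucleoli, as EXOSC10 is. Bright nucleoli then dominate the image and may leave little protein free to reach the damage, so releasing it beforehand helps. The target here is DIS3, which is already nucleoplasmic and needs no release. Nor do I have grounds to wash out the soluble pool, which could remove loosely recruited protein too.

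A very brief visit could escape both fixations, but 10 and 30 minutes are sensible times to look for accumulation. False stripes are well covered by the validated antibody, sequential acquisition and single-stained dishes, while γH2AX confirms where damage occurred.

I would book the microscope and run the plan as written, scoring coded images for a DIS3 line brighter than its surroundings in 30 cells per dish across three experiments.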